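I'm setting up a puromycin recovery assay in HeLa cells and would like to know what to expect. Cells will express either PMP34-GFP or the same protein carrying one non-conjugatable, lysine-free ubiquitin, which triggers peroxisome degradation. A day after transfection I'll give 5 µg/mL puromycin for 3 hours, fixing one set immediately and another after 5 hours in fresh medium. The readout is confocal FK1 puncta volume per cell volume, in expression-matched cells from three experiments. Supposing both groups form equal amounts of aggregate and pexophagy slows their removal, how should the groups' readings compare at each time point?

During the day after transfection, a cell expressing the ubiquitin fusion is already recruiting autophagy receptors to its peroxisomes and degrading them. When puromycin arrives, its ribosomes begin releasing truncated chains, which become polyubiquitinated and gather into p62-containing bodies over the three hours. After washout, the drug leaves, normal translation resumes, and the cell starts clearing those bodies. This dose would kill HeLa cells over days, but a three-hour pulse is generally recoverable.

One concern is that FK1 could count tagged peroxisomes as aggregates. However, FK1 recognises polyubiquitinated conjugates and not monoubiquitinated proteins, and the single lysine-free ubiquitin cannot support lysine-linked chains. Some chains could form on other peroxisomal proteins, but to mimic a clearance defect they would need to rival the bright puromycin-induced bodies in thresholded volume. That is unlikely, and it would also tend to raise the reading before recovery. The GFP channel already allows any overlap to be checked.

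A second concern is whether pexophagy is still running during recovery, since the cell could have exhausted its peroxisomes or stopped making the fusion. Depletion generally takes a day or more to become extensive, and fusion already in the membrane persists through a short interruption of translation. Cells that still show GFP puncta should therefore remain in the intended state throughout the five hours.

Immediately after puromycin, both groups should show similarly high FK1 puncta volume per cell volume. After five hours in fresh medium, the PMP34-GFP cells should have fallen substantially towards the untreated level, while the ubiquitin-fusion cells should have fallen less and so read higher. Equal starting values followed by that gap would be reasonable evidence of slower aggregate removal.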